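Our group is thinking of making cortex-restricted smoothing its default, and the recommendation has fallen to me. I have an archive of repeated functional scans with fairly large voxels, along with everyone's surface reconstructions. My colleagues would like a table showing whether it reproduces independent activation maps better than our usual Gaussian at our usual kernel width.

First I must find the Gaussian that suppresses noise as much as the restricted smoother does. I'll smooth many unit-variance white noise images in each person's geometry, then tune the width until median 1/variance in gray matter matches, checking this approximate match against real residuals. Keeping our usual width would mislead me, because large voxels have few neighbors left after restriction, and gentler smoothing alone can raise scores. My table gets that narrower Gaussian and an unsmoothed column. Unless restriction beats both, I can't tell the group that anatomy improves accuracy.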